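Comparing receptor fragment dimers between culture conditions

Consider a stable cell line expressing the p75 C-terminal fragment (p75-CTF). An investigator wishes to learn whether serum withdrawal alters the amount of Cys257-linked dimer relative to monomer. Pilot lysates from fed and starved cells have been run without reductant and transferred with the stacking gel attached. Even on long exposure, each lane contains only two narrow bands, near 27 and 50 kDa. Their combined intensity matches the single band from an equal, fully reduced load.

The choice of sample buffer depends on whether the fragment resolves properly. In some preparations, p75-CTF run without reductant forms a heavy smear and yields little monomer, probably because protein is held in large aggregates. The dimer-to-monomer ratio may then be exaggerated. The remedy in that case, based on one laboratory's experience, is buffer containing 1% β-mercaptoethanol, which removes the smear but leaves the transmembrane-linked dimer.

These pilot lanes show that no such loss is occurring. Under both culture conditions, the signal lies entirely in two discrete bands, and full reduction releases nothing extra. Conventional nonreducing electrophoresis is therefore appropriate, and it proceeds as follows.

1. Grow several independent cultures under each condition. Lyse them on ice as for the pilot, with protease inhibitors and 10 mM iodoacetamide to limit disulfide formation in the extract.
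2. Mix equal amounts of protein with the same reductant-free SDS buffer. Give every tube the same heating and the same wait before loading.
3. Load fed and starved samples on one gel. Include a fully reduced aliquot, leaving empty lanes beside it so that diffusing reductant does not reach the other samples.
4. Include lysate from cells expressing the C257A mutant. The 50 kDa band should be missing from both this lane and the reduced one.
5. Transfer, probe for the intracellular domain and record an exposure in which both bands lie within the linear range.
6. Subtract local background and divide dimer intensity by monomer intensity for each culture. Compare these values between conditions.

The report should state that the sample buffer contained no reductant. The ratios describe differences between samples handled alike. They do not give the absolute proportion of dimer in living cells, since the two forms may differ in extraction and transfer.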